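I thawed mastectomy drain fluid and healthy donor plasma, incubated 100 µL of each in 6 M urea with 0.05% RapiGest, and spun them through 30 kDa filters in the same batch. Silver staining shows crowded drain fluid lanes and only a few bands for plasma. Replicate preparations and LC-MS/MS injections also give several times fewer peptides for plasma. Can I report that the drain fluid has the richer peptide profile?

Yes, go ahead. A sparse lane calls for re-extraction when the sample was filtered in urea alone, which recovers peptides poorly. Your buffer already contained 0.05% RapiGest before the spin, so that concern does not apply. The crowded drain fluid lanes show that the preparation worked, and healthy plasma is expected to give several times fewer peptides.

Present the gel with the unique peptide counts for each replicate, state the extraction conditions, and report that drain fluid yielded more identifiable peptides than plasma under identical treatment.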